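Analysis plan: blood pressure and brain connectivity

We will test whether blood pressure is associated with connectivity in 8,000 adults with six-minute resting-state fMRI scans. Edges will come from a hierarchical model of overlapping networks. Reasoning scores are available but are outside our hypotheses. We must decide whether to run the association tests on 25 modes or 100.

Most analysts would pick 25 for steadier edges. However, in cohorts like ours, 100 stochastic PROFUMO modes can make connectivity far more similar across people, despite short scans. Either fewer spurious edges or shrinkage toward the group prior could explain this, so consistency will not decide.

We will fit both sizes stochastically, since classic PROFUMO can leave only about 40 modes, and still verify that the extras are neither empty nor artefactual. If they survive, our working rule is to test blood pressure in whichever fit better predicts reasoning scores under cross-validation.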